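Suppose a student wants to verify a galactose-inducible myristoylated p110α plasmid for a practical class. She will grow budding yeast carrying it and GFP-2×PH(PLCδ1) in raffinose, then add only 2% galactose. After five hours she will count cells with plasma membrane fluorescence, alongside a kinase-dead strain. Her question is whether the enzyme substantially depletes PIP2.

**1. When can this probe miss an active treatment?**

It can do so in compound tests. Neomycin leaves normal yeast labeled, while reducing labeling in cells partly depleted of PIP2.

**2. Does that concern apply to her experiment?**

No. She adds only the inducer and measures the enzyme's own effect. Myristoylated p110α converts PIP2 to PIP3, and ordinary imaging detects that substantial depletion.

**3. How should she proceed?**

She should divide membrane-labeled cells by total cells for each strain, expect a lower fraction with working enzyme, and run the comparison as planned.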